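A quick look at a high NAD+ reading suggests that a patient has plenty of this metabolite. But NAD+ can accumulate in frozen water extracts of dried blood, probably through enzymes that survive drying. Adding solvent before storage largely prevents the rise, whereas adding it afterwards cannot undo it.

Airborne drug traces go the opposite way, fading on untreated sampling filters, probably through surface reactions. Treating the filter beforehand protects them, but chilling it afterwards recovers nothing. In each case the sample is changing before anyone intervenes.

Users of our facility face a related choice.

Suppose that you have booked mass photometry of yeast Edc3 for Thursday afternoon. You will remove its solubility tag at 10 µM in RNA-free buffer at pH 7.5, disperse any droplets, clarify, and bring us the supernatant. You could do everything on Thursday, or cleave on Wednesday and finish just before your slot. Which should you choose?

Wednesday's start leaves crowded molecules unattended, and such intervals let the form you want turn into one you don't. The droplets correspond to the stored extract, although they probably change by physical maturation and need no enzyme. More protein may be lost in the spin, leaving us an unrepresentative remainder.

Choose Thursday, and don't count on salt, glycerol or modest dilution. Edc3 resists the first two and condenses below 1 µM. Arginine dissolves its condensates, but a day's delay raises the amount required. Before your booking, screen 0 to 750 mM pH-adjusted arginine and find the lowest concentration that keeps nearly all the protein in the supernatant. On the day, add it within an hour of condensation, keep it during clarification, and dilute only just before acquisition.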